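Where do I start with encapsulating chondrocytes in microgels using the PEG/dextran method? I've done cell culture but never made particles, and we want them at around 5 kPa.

Start with cell-free PEG-norbornene beads, then check early that your chondrocytes enter the PEG droplets, because cells often prefer dextran or the interface.

1. Prepare 5, 7.5 and 10% w/v four-arm PEG-norbornene (20 kDa) in PBS, with PEG dithiol at 0.9 thiols per norbornene.
2. Vortex one volume with four volumes of 30% dextran (40 kDa) for about ten seconds, with 0.05% LAP photoinitiator in both. Confirm droplets under the microscope.
3. Cure immediately, before they merge, at 405 nm and about 10 mW/cm² for one to two minutes.
4. Dilute tenfold in PBS, spin at 300 to 500 g for five minutes, and wash three times.
5. Swell overnight in medium and use AFM or microindentation to find the formulation nearest 5 kPa. Bulk gels are only a rough guide. Vortexing seems to partly blend the phases, so stiffness tends to rise with PEG concentration in the whole mixture and fall with the dextran to PEG phase volume ratio. If all are too soft, raise overall PEG from the 1 to 2% here towards 3 to 5%.
6. Repeat with sterile solutions and 5 to 10 million cells per mL of precursor, mixing gently by pipette and aiming for 100 to 200 µm beads. Recheck stiffness, since gentler mixing may change polymer content, and run live/dead staining on days one and seven.

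If cells stay outside, try methacrylated dextran droplets in PEG, so their preference works for you. Emulsifying the PEG precursor in fluorinated oil with surfactant is the more dependable fallback, at the cost of extra washing.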